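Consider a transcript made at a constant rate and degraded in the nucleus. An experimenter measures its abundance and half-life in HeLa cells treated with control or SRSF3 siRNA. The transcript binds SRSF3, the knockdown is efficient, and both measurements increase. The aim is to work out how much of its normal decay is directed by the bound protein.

Most people would first calculate each decay constant, k = ln(2)/half-life, and assign the difference to bound SRSF3. To see what that assumes, ignore export and write a simple model:

k = N × (b + dS)

Here N is decay machinery activity, S is SRSF3 occupancy, b is basal targeting and d is the direct contribution. Scale N and S to 1 in controls. Then:

k(knockdown)/k(control) = N × (b + dS)/(b + d)

The difference reflects only direct action if N stays at 1. But SRSF3 knockdown in HeLa also lowers the exosome adaptor NEXT, comprising RBM7, ZCCHC8 and MTR4. Even with d = 0, the ratio equals N, so a bound transcript is stabilized without any direct targeting. Three steps follow.

1. Check N by blotting all three subunits, SRSF3, RRP40 and a loading control against diluted control lysate.
2. Check function with a known NEXT substrate, such as a promoter upstream transcript. Band intensity need not track activity, so it cannot serve as a correction factor.
3. Vary S alone by mutating binding sites in undepleted cells, measuring both compartments because SRSF3 also supports export.

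If N is reduced or unknown, the knockdown shows only that SRSF3 promotes turnover, directly or indirectly.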